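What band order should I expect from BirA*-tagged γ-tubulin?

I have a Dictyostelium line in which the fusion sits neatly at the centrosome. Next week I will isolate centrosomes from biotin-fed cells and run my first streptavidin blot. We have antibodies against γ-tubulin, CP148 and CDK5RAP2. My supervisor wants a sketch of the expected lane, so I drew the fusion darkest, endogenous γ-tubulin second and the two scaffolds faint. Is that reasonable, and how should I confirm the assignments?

Redraw it with CP148 and CDK5RAP2 strong, the fusion weak, and endogenous γ-tubulin faint or absent. Your sketch follows distance, but a better guide is:

signal ≈ amount near the ligase × proximity factor × ability to accept biotin.

Dictyostelium γ-tubulin does badly on the last term, even when it carries the ligase. Working from your sketch, you could mistake a good line for a failure.

1. Ask of every protein, bait included, whether any nearby ligase labels it well. This is the step that changes your prediction. For a bait with no such history, you would provisionally draw the fusion darkest.

2. Prepare ligase-only cells in parallel. Natural biotin-containing carboxylases run near 77, 80 and 257 kDa, and the lower two carry over into centrosome preparations. Take care not to mistake them for your fusion.

3. Load one broad lane and slice the membrane into strips. Give one streptavidin and each of the others an antibody, then fit them back together. An antibody band with no streptavidin counterpart marks a protein that is present without detectable labeling.

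4. Assess the line by its localization and its labeling of other proteins above background. If nothing is labeled, investigate expression, ligase activity and the biotin supply.

5. If an expected partner is weak, missing or hidden under the fusion band, make that partner the bait.

6. Interpret the two directions together. Strong, specific labeling either way supports proximity. A bait that marks its partner well but marks itself and its native copies poorly is probably a poor substrate. If it marks itself well, consider tag placement or abundance. Two negatives decide nothing.

The evidence for this order is qualitative, so leave ratios off the sketch. Too few accessible lysines might explain it, but that is untested. Band darkness does not measure distance or affinity, or establish direct binding.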